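Plentiful stress granules after harsh chemical treatment might suggest that knocking down the androgen receptor does nothing to these RNA–protein clusters. Yet in prostate cancer cells given a receptor blocker, knockdown delays their assembly under mild stress. Harsh treatment probably overwhelms the difference.

Likewise, a mouse with a conditional receptor deletion can perform tasks normally although many neurons in the relevant region lack receptor currents. Possibly the rest are enough. Both tests can be passed by a damaged system.

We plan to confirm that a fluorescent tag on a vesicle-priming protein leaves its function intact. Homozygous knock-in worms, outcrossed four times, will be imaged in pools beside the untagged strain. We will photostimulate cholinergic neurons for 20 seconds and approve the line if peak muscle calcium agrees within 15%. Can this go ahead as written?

Approval here depends on one undemanding outcome, and such outcomes can survive the loss of most underlying activity. The tag corresponds to the knockdown or deletion, and the peak to the granules or task performance. We could approve a badly impaired protein.

Severe priming defects can leave peaks normal, probably because muscle becomes more excitable, while hastening fatigue. Unlike the granule test, this one needs longer stimulation and late measurement.

1. Prepare about 1,000 animals per well in three independent replicates, including a known priming mutant.
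2. Record a baseline, then illuminate for about 120 seconds.
3. Subtract the blue-light offset and divide each trace by its peak.
4. Try averaging 90–120 seconds, and confirm that this unvalidated window separates the controls.
5. Withhold approval if the tagged line reproducibly declines earlier than the untagged strain.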